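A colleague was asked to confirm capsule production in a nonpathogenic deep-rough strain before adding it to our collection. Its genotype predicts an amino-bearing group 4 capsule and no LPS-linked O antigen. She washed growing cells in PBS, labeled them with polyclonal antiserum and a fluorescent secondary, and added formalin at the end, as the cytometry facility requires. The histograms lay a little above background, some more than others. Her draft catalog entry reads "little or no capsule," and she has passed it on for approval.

Repeat the assay with a dilute formalin treatment ahead of all washes and antibodies. In this kind of strain, cells labeled alive can look faint and inconsistent even when they export plenty of capsule. The likely reason is that much of it detaches during handling, so her final fixation could preserve only the remainder. Given first, formaldehyde probably cross-links the polymer in place through its amino groups, and a polyclonal serum can still recognize it.

For the repeat, she should dilute overnight cultures to OD600 0.05 and grow them to 0.5, about 2.5 × 10^8 cells/mL. After one gentle centrifugation, the unwashed cells go straight into 0.5% formalin in PBS at 2 × 10^7 cells/mL and are shaken overnight at room temperature. That buffer must be free of Tris, glycine and BSA, all of which compete for formaldehyde.

The next day, she should remove the fixative by washing and apply antiserum for one hour at 4°C, titrating between 1:500 and 1:10,000 for the clearest separation from a polymer-negative strain. A wash in PBS with 1% BSA follows, and then an hour on ice with the secondary. After another wash and 20 minutes on ice in PBS with 4% formalin, the samples can be acquired. The value to record is mean fluorescence minus the secondary-only mean.

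Because the benefit is established for just one polymer, she should also stain a live portion of each of several independent cultures. Both treatments need the negative strain and an unrelated serum. A higher, more consistent signal with clean controls justifies fixation, whereas a lower one suggests epitope damage and calls for a shorter exposure. A dot blot of the washes can reveal shed material. If the entry will specify surface location, she should verify that fixed cells exclude an antibody against a periplasmic protein.

The entry should wait, since faint live staining alone cannot establish that capsule is missing.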